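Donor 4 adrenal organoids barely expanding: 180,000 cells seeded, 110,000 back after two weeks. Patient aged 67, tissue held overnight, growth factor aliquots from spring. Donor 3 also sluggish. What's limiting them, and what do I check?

My best bet is that adult cortical cells are barely dividing, with early losses made worse by the overnight hold. Most are differentiated, and age probably doesn't help. Two sluggish donors also make the shared reagents and culture format suspect. Getting 61% back can't separate death, arrest and poor harvesting, so I'd check in this order.

1. I'd check format and passage number. These cells self-assemble, and in Matrigel they tend to grow adherently and get lost at passaging. If they're embedded, I'd move some into matrix-free suspension, 30,000 per well in a low-adhesion 24-well plate, and compare recovery. If they're already in suspension, spreading suggests a failed coating. Slowing after about passage three is expected.
2. I'd stain one well for live and dead cells and give another a 24-hour EdU pulse, with SF-1 to identify cortical cells. Extensive death suggests tissue damage, calling for same-day processing, gentler digestion and 10 µM Y-27632 at seeding. Live, EdU-negative cells suggest arrest.
3. I'd compare spring aliquots with fresh factors in triplicate for seven to ten days. Improvement means replacing the stocks, especially likely if they were refrigerated or refrozen. A Wnt reporter or dependable gut organoid line would test Wnt and R-spondin sooner.
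4. I'd inspect the harvested wells and supernatant for leftover organoids or floating lipid-rich cells. If they're there, I need coated tubes and fuller removal of any matrix.

Meanwhile, I'll hold off splitting, keep the cultures dense and photograph the same wells twice weekly. If these changes don't help but 10 nM ACTH still raises cortisol over 24 hours, I'll use these as short-term functional cultures. For donor 5, I'll keep the capsule and outer cortex, where progenitors are thought to sit, seed in suspension and count on day two for a proper baseline.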